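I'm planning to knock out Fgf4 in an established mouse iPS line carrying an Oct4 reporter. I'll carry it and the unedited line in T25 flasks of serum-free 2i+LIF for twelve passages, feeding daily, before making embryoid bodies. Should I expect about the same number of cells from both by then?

Best answer: You'd be relying on a secreted factor being unnecessary for weeks in a medium with few other signals. Cells can remain undifferentiated without something and still multiply poorly, and the gap widens with each round of growth. Your knockout might therefore stay reporter-positive yet supply too few cells, tempting you to blame reprogramming or the edit.

In mouse ES cells, losing Fgf4 can severely reduce proliferation during long-term serum-free 2i+LIF culture, although MEK is blocked already. Why is unexplained, and the evidence is thin. I'd suspect the same of iPS cells, but you need to measure it.

Grow the knockout with and without serum, ideally in independent clones, and plot cumulative doublings beside the unedited line through all twelve passages. Early agreement won't exclude a later decline. Meanwhile, treat your main stock as recommended for the ES mutants: use fibronectin and 2i+LIF with 10% fetal bovine serum, and go serum-free at least one day before setting up the embryoid bodies.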